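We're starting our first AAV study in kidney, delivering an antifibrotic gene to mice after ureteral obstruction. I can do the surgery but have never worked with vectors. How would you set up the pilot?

I'd use the pilot to establish delivery, first with a reporter and then with your therapeutic vector, because kidney is difficult for AAV. Intravenous vector mostly goes to liver and reaches tubules poorly.

1. Decide which cells need the gene. For tubules, I'd start with retrograde delivery through the ureter or renal pelvis, which suits your surgery. If the protein is secreted, liver expression using about 1e11 vg of intravenous AAV8 may be much easier. Fibroblasts are harder, though Anc80 is worth testing.
2. Buy ready-made reporter vectors at around 1e13 vg/ml. Compare AAV9 with KP1, which suits the pelvic route, using CAG-tdTomato because kidney autofluoresces in green. Match your eventual genome format, remembering that single-stranded AAV holds about 4.7 kb.
3. Use four mice per capsid plus three given vehicle, all one sex. Slowly inject about 1e11 vg in 50 µl through a 30 gauge or finer needle, with the ureter clamped below for about 15 minutes. Practice with dye on cadavers to spot leaks.
4. Harvest both kidneys and liver at three weeks. Freeze pieces for vector genomes and RNA, and fix the rest. Costain with LTL for proximal tubules, aquaporin-2 for collecting ducts and PDGFR-beta for fibroblasts, scoring cortex and medulla separately.
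5. Take the better capsid into obstruction, with about five mice each for therapeutic vector, dose-matched control vector, vehicle and sham. Inject three weeks before ligation and harvest seven days after it. Measure transgene expression, Sirius red, collagen I and alpha-SMA, then use the variability to size the efficacy study. Repeat the costains here alongside a transgene-specific RNA probe. Injury or the gene itself may change which cells express it, even with the same capsid and promoter, so the healthy reporter map may not carry over.

This design tests prevention. Dosing at ligation saves an operation, but fibrosis will outrun expression, so I'd only try that with a self-complementary vector, which holds about half as much. If retrograde coverage is poor, try renal vein injection next.

Get biosafety approval and both surgeries onto your protocol early, and store the vector in single-use aliquots at minus 80°C.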